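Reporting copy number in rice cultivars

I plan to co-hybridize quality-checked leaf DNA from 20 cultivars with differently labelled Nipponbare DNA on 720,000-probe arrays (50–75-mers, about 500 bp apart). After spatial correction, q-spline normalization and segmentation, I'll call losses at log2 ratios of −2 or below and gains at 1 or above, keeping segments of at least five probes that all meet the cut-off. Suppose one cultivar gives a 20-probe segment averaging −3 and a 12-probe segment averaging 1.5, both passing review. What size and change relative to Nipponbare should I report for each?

Report the 20-probe segment as a loss of about 10 kb, with roughly one-eighth of the Nipponbare signal, and the 12-probe segment as a gain of about 6 kb, with roughly 2.8 times the Nipponbare signal.

At 500 bp spacing, the outermost probes are about 9.5 and 5.5 kb apart, respectively. Use their actual coordinates in your table, since each breakpoint is uncertain by about one probe interval. The fold changes come from raising 2 to the mean log2 ratio. The loss is consistent with absent or highly diverged sequence, with background hybridization supplying the remaining signal. The gain suggests roughly three times the reference copy number, although array ratios do not give exact counts.

With 720,000 probes, noise and dye bias will push some individual probes past a threshold. However, spatial correction and normalization remove most systematic bias, and what remains is very unlikely to shift 20 consecutive probes at least fourfold, or 12 at least twofold. Both segments comfortably exceed your five-probe minimum, so both calls stand.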